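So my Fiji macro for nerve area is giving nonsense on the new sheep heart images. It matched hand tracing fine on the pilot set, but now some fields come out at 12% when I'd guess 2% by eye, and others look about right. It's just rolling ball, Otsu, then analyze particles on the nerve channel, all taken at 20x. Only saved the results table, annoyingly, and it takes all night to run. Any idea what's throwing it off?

Otsu is my bet. It always splits the histogram, so in fields with few nerves it thresholds background myocardium. Rerun three bad and three good fields and overlay the masks.

1. If muscle is selected, use a fixed threshold set from negative controls and traced fields, provided exposures match.
2. If granules or vessel walls are selected, suspect lipofuscin or elastin autofluorescence. Mask it using an unstained channel, or fall back on Labkit or ilastik.
3. If the masks look right, check pixel calibration and the area denominator.

Validate against hand tracing on ten fields, including nearly empty ones. Before the overnight run, make the macro save every mask and threshold, and use setBatchMode(true) for speed.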